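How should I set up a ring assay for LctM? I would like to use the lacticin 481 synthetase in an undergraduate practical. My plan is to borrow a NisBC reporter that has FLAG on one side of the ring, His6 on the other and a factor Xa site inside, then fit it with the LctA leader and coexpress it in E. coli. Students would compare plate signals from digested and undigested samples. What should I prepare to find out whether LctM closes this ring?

Prepare an HA version alongside the FLAG version. A synthetase encounters the tags as part of its substrate, and supplying the right leader does not ensure that it will accept them. The known example is ProcM in E. coli. A FLAG/His6 reporter that is largely resistant with NisBC gives no resistant product with ProcM and the ProcA leader, while putting HA in place of FLAG gives detectable resistance. That has not been established for LctM, so your preparation should let you choose between the tags.

1. Make two precursors with the LctA leader, the same core and His6, differing only in FLAG or HA.
2. Express each with and without LctM, giving four cultures grown together.
3. For another negative control, change either ring-forming residue to alanine and express that version with LctM.
4. Divide each sample in two. Give one half factor Xa and the other buffer, and incubate them identically.
5. Capture through His6 and detect with the appropriate antibody. Cutting a linear peptide releases the detected tag, whereas a thioether across the site holds it on.
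6. Make sure both versions give a good undigested signal, since a ratio from barely detectable peptide tells you little.
7. Calculate percent resistance as 100 × digested signal / mock-digested signal. Count it as evidence of a ring only where it exceeds the negative controls.

Testing FLAG alone would leave you unable to tell a tag problem from an unsuitable enzyme or ring, and you might discard a perfectly good practical.

If FLAG gives enzyme-dependent resistance comparable to HA, keep it for the class. If only HA works, give the students HA. If neither works, test LctM on its natural substrate, LctA, and check your reporter by mass spectrometry for dehydration, a loss of 18 Da per site, before changing the ring.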